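A hasty reader blames maternal separation when early-weaned mouse pups are small and high in stress hormone. Yet separated pups stay near normal on moistened chow. The marked changes come with a diet of recovery gel, possibly because it is poor in protein and vitamins.

Similarly, fly larvae seem indifferent to Erwinia bacteria in yeast paste on plain agar, but leave when the paste rests on nutrient agar. The bacteria probably need fresh nutrients to make their repellent. In both cases, the background food shapes a result credited to something else.

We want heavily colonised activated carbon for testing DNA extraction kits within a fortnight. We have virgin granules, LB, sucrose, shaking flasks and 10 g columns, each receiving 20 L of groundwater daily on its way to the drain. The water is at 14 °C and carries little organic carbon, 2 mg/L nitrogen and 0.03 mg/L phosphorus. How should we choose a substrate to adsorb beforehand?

A quick flask screen would cut the background food to one small portion, and organisms short of one ingredient underperform however much fuel they have.

| Role | Pups | Larval assay | Carbon |
|---|---|---|---|
| Food provided | Gel | Yeast | Sucrose |
| Suspected gap | Protein, vitamins | Fresh nutrients | Minerals |
| Fuller supply | Chow | Nutrient agar | Flow |

The screen would favour LB, which brings its own minerals, and wrongly eliminate sucrose. Unlike the pups, however, these columns need no change of diet.

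Judge the water by its total delivery: concentration × flow × time ÷ dry mass. Eight days provide 32 mg nitrogen and 0.48 mg phosphorus per gram, against a demand of roughly 1.2 and 0.26 mg. Sucrose stays adsorbed, and under such flow can yield several times more biofilm than LB. Shake each gram in 50 mL of sterile 0.48 g/L sucrose for 24 hours, rinse briefly and pack. Harvest around day eight, before the biomass declines.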